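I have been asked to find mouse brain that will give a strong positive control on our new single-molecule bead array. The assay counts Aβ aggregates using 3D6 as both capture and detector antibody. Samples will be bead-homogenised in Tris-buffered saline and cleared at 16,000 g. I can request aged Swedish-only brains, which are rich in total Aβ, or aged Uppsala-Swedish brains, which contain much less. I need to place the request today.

Whatever the instrument, it reads what my spin leaves behind. Dense Swedish-only cores should mostly pellet, whereas diffuse Uppsala-Swedish plaques probably break into pieces that stay suspended at 16,000 g. So I favour Uppsala-Swedish despite its lower total. At 100,000 g I would favour Swedish-only, because those pieces would be lost. The evidence is thin, so I will request a little of each, spin half of each supernatant at 100,000 g, and compare dilution series on our array. I must not take high counts to mean plentiful small oligomers.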